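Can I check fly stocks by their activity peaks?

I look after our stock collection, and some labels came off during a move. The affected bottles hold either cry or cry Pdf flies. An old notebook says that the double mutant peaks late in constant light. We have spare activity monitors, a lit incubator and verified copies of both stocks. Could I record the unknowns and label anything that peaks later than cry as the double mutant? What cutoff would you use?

Best answer: That rule could mislabel every double-mutant bottle. Flies lacking CRY still see light, and when PDF is also missing, their peak time depends on its brightness. They can be several hours late in a dim incubator and several hours early in a bright one. The cry flies hardly move, so your reference would look fine either way.

Molecular genotyping is the better way to settle the labels. If you also want a behavioral check, validate it on your verified stocks first.

1. Entrain both identically, then put about 30 flies of each under each of roughly 30, 300 and 1,000 lux at one temperature. Hold the meter at the tubes. Note the lamp type and, ideally, irradiance, because lux transfers poorly between spectra.
2. Collect nine days of activity. Fit a cosine to each fly's second day and take its peak. Double-mutant rhythms last only four or five cycles, so long regressions mislead.
3. Tabulate rhythmicity and period. Expect over half the double mutants to score arrhythmic across days three to nine. Their period is about two hours shorter, so even day two contains drift.
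4. Find the circular mean for each group. At each brightness, take mutant minus control and apply ((difference + 12) mod 24) − 12. Resample flies with replacement to test whether the gap changes between levels. If it jumps by nearly twelve hours, direction is ambiguous and you need levels in between.
5. Run everything again, allowing for two or three hours of variation between runs. Accept "late" as a general description only if it holds at every level.

The evidence for this effect is narrow, and exact times vary by stock and laboratory, so do not borrow a cutoff. Record unknowns beside both references at measured intensities. Also avoid writing "delayed clock" on the stock card, as that would require PER measurements in clock neurons.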